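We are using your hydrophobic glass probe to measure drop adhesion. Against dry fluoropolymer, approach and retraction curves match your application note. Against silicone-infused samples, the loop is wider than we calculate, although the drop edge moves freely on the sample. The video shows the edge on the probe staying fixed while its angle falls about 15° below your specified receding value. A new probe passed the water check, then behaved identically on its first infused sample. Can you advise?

The likeliest cause is silicone oil spreading over the drop and forming a pinning ridge on the probe. Oil may only partly wet hydrophobic glass, so it need not lubricate it. The sample edge does the sliding while the probe's angle sweeps past its clean-water receding value, widening the loop. The new probe's identical behaviour argues against a defect.

- To confirm, dye the oil and look for it on the probe, since the ridge may be too small to see. Also run a used probe against dry fluoropolymer with fresh water. A persisting change indicates carryover, although recovery doesn't exclude oil acting during the infused run.
- Recalculate with a fixed probe contact radius, the filmed angles and the cloaked tension, roughly 60 to 65 mN/m.
- Drain excess oil from samples, though some may still transfer, and reserve one probe for them.

If a mismatch remains, check whether an oil meniscus is hiding the true edge or adding force. For sample comparisons, a small disc that pins the drop at its rim removes the dependence on receding angle.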